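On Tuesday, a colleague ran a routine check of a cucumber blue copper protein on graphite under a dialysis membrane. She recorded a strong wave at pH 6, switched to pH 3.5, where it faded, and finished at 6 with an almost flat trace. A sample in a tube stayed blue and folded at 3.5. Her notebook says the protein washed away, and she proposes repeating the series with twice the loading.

The wave stayed absent at pH 6 even though a membrane prevented escape. Provided the seal held, the protein is probably still there, irreversibly altered by acid and graphite together. The tube cannot test that combination, and extra loading is unlikely to help.

Although the mechanism is unproven, she can measure the usable range. She should take fresh films to progressively lower pH values, one excursion each, returning to 6. She should accept only values where the fraction of baseline-subtracted peak area regained matches that after identical swaps at 6.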